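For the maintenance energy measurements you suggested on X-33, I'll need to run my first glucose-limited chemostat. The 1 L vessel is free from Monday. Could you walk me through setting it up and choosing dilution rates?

I'd run at 30 °C and pH 5 with a 500 mL working volume, using dilution rates of 0.10, 0.075, 0.05 and 0.025/h. These are well below washout for X-33 supplied with histidine, and the low rates best constrain the maintenance estimate.

Use a published defined Pichia medium with 10 g/L glucose, which should give about 5 g/L dry biomass. Autoclave the glucose separately, and add biotin and trace metals by sterile filtration. Allow about four weeks and 20 L of feed.

Add 100 mg/L filter-sterilized L-histidine to the starter, batch medium and feed. X-33 has a partly defective His4 enzyme and grows more slowly without histidine, and you want glucose to be the only limit. This may matter less at low rates, but keep the dose constant and report it with your results.

- On Monday, calibrate the pH probe and the feed pump over 12.5 to 50 mL/h. Set the outlet tube height with stirring and air running, then autoclave and start an overnight culture.
- On Tuesday, calibrate the oxygen probe and inoculate to OD 0.2. Start at 0.5 L/min air and 700 rpm, keeping dissolved oxygen above 30%. Control pH with 2 M KOH, with ammonium sulfate in the medium supplying nitrogen.
- When oxygen rises sharply at glucose exhaustion, start feeding at 50 mL/h for 0.10/h. Run the outlet pump faster than the feed so the tube sets the level.
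- Allow five volume changes per rate, which takes 50 hours at the fastest and 200 at the slowest. Accept steady state when dry weights one volume change apart agree within about 5%.
- At each steady state, take triplicate dry weights and measure feed and residual glucose. Filter residual samples immediately, because the cells keep consuming it. Finish by repeating 0.10/h to check for adaptation.

Calculate specific glucose uptake as dilution rate times glucose consumed per litre, divided by biomass concentration. Plotted against dilution rate, its intercept is the maintenance coefficient and its slope is the reciprocal of the maximum yield.

That intercept is small, so keep the feed bottle on a balance and measure the real culture volume. Feed through a drip break too, which stops cells growing back up the line.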